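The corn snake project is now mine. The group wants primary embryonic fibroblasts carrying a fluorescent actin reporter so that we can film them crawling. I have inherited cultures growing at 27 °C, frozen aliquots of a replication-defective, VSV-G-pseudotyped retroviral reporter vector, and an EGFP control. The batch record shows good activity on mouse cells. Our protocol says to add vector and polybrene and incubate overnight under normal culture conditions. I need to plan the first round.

For mouse cells, normal conditions means 37 °C. For mine it means ten degrees cooler, where I expect a mammalian vector to deliver poorly. Its enzymes may be the reason, though that is unproven. I should pick one temperature for infection and another for growth.

Sea turtle fibroblasts tolerate a night at 37 °C, but I cannot assume that snake cells will. I will run the EGFP control at 27, 30 and 37 °C in replicate wells, at biosafety level 2, keeping batch, dose and timing identical. At 40% confluence, each well of a six-well plate gets 2 mL of half supernatant, half medium, with 4 µg/mL polybrene. Each temperature also needs vector-free wells with and without polybrene, so I can tell heat injury from reagent toxicity.

After sixteen hours, everything gets fresh medium and goes back to 27 °C. I will score on days three and six and choose whichever condition leaves the most healthy, dividing green cells. If 37 °C hurts them, I will shorten the exposure or use 30 °C. Concentrating the vector can wait until temperature is settled.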